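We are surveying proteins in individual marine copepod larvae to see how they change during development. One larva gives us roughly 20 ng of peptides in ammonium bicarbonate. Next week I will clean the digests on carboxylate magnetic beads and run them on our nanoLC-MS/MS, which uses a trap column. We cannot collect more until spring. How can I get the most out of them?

Before SP2 clean-up, bring each digest to 0.01–0.1% polyethylene glycol, using equal parts PEG 200, 400, 600, 3000, 4000 and 8000. With your trap, this carrier can more than compensate for peptides lost during cleaning.

Don't substitute SDS, because smaller samples tolerate less. Although 5% is workable at 250 ng, 1% wipes out around three quarters of identifications at 10 ng.

The evidence is slim and comes from plants, so first compare 0, 0.01 and 0.1% PEG with unprocessed standard in triplicate. Take the lowest fully effective concentration.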